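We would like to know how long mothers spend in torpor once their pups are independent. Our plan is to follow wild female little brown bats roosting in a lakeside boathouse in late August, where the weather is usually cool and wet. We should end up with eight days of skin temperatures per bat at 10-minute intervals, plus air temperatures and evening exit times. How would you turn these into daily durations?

Most people would start by calling each bat's commonest reading normal and scoring drops below it. But among wild little brown bats at cool sites, some females that have finished nursing read cold for days. The commonest reading is then cold, and long cold stretches pass as normal. The reading before exit can be cold too.

Drop days missing over 60 minutes. Graph each bat with air temperature and exits, and draw in her mode, her pre-exit value and her 80th percentile. The percentile is a usable alternative without being a proven improvement, and persistently cold bats pull its cutoff into the 20s Celsius.

Choose a value lying on her warm plateau, above roughly 32°C, subtract 3°C, and score runs of two or more readings below that. Where only some candidates are warm, show how durations differ among them. Where none is, verify attachment and remove faulty data, then try any warm spells as a baseline. Without such spells, flag her durations and test your conclusions without her. Publish daily minimum skin temperatures alongside the hours.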